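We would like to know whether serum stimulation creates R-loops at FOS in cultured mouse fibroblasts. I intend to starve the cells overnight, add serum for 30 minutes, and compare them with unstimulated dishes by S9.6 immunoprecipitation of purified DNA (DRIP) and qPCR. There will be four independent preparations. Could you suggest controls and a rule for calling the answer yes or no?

Allow for a third answer, which is "inconclusive." In budding yeast heat-shocked for 15 minutes, DRIP registers no induction at HSP104 even while detecting hybrids at a constitutive gene. Crosslinked immunoprecipitation of tagged RNase H1, called R-ChIP, does register a rise. Serum-induced FOS might behave similarly.

First, run your DRIP on starved and stimulated cells, adding a known positive locus and an RNase H-digested portion of each sample. Confirm FOS induction by RT-qPCR.

Alongside it, run R-ChIP under both conditions in cells carrying tagged RNase H1, a similarly expressed hybrid-binding-deficient version, or empty vector. Fix with formaldehyde, shear, capture the tag and calculate percent input. This assay reads enzyme occupancy, and only the binding mutant tests whether that occupancy depends on hybrid recognition.

If DRIP gives an RNase H-sensitive increase, call it yes and keep DRIP. If DRIP is flat, withhold a no, and move to R-ChIP only when its serum response exceeds those of both the mutant and the vector.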